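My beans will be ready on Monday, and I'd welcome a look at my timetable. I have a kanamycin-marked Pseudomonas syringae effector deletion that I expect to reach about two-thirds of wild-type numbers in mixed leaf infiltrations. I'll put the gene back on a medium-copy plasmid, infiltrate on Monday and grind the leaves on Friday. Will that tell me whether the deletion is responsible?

Keep the plants for two weeks. In these bean competitions, a plasmid rescues a subtle effector mutant later than the defect appears. Friday is day 4, when you should expect no detectable rescue even from a good construct. Recovery is partial at most after a week, and covers much or all of the deficit by day 14.

1. Keep the gene's own promoter and ribosome-binding site. Strong overexpression plasmids reduce even wild-type growth in leaves.
2. Prepare two 1:1 mixtures with wild type, one containing the complemented mutant and one the mutant with empty vector. Use 5×10^4 cfu/ml in 10 mM MgCl2.
3. Plate both inocula and infiltrate 200 µl, allowing three replicates per harvest.
4. On days 4, 7 and 14, grind five 10-mm discs in 1 ml of 10 mM MgCl2. Plate dilutions with and without kanamycin, obtaining wild type by subtraction.
5. Divide each output mutant-to-wild-type ratio by its input ratio, and repeat the experiment.

Use Friday's counts to document the defect. Credit the deletion when the complemented index is significantly above the empty-vector index on day 14.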